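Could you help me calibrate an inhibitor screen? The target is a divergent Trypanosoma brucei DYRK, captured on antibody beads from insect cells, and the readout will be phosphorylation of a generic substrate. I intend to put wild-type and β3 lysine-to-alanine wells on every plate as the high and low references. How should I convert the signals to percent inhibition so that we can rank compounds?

The usual scaling treats the lysine mutant as zero activity, but for one divergent DYRK from this parasite, that mutant gives about half the wild-type signal in your type of assay. With such a floor, a compound that halves activity would score as a complete inhibitor. Even a knockout-like phenotype would not validate the reference, as that same half-active mutant produces one.

1. Before screening, run wild type, the mutant and beads from a mock purification at the screening ATP concentration. Equalise enzyme by blot and choose a time at which product is still accumulating linearly.
2. Accept the mutant if it reads close to mock and wild type reads far higher.
3. If it reads well above mock, prepare it again with catalytic-aspartate and activation-loop mutants. Improve the purification if the whole set stays high.
4. Calculate percent inhibition as 100 × (W − S)/(W − B), where W is wild type with vehicle, S is the compound well and B is the low reference.

Fill the B wells with a well-expressed mutant that you have measured near mock, and then rank the compounds.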